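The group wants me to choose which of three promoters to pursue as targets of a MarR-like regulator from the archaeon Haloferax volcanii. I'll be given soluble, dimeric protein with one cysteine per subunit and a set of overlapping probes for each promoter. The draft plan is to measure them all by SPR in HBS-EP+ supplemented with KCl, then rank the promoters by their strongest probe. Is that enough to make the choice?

An SPR signal arises whenever protein accumulates on the captured DNA, whether or not it has recognized a site. With some cysteine-containing protein of the MarR type, oxidation can bring strong signals on every probe, while specific sites appear only under reducing conditions. If that happened here, my ranking would say little about operators. It's an open question for an archaeal regulator, so I'll guard against it from the outset.

The draft buffer has no reductant, and I won't assume that the added salt can stand in for one. I'll keep the KCl and add fresh 1 mM DTT to what goes through the instrument and to what I dilute the protein in.

I'll test 10, 100 and 1,000 nM, correct the late, reference-subtracted readings for captured DNA, and inspect each whole profile before ranking anything. If all the probes are positive, my next step is a paired run, with and without DTT, from one tube of protein. Only then would I consider calling it nonspecific. I'll give priority to promoters where a few probes stand clear of the rest with DTT present.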